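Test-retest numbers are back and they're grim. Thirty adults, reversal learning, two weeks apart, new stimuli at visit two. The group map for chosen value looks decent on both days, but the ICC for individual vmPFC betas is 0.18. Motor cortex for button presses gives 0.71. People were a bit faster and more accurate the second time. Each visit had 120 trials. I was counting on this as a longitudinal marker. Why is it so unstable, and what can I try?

Most likely, 120 trials give too noisy a slope to rank people. A group map only needs a shared effect, whereas ICC needs stable differences between individuals. Button presses evoke much larger responses, so your motor result mainly shows that the pipeline works.

Start with split-half reliability within each visit, using alternate runs or reversal blocks. If that is also poor, measurement noise is the problem. Noisy individual learning rates can add to it, so rebuild the regressors with group-level parameters and z-score them. Average over an independent vmPFC ROI, check its temporal SNR and coverage on both days, and estimate both visits in one hierarchical model.

If split-half reliability is decent, suspect a strategy change, since people improved and may have learned to expect reversals. Compare learning parameters across visits, and add a full practice session next time. Also compare consistency and absolute-agreement ICCs, since a uniform practice shift only hurts the latter.

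I wouldn't use this beta as an individual marker yet. Your confidence interval is wide, roughly -0.2 to 0.5, but at face value, doubling the trials only gets you to about 0.3. Pilot longer sessions with multi-echo imaging and a multivariate value signature. If reliability stays below about 0.6, fall back on group-level change against a control group, or behavioural measures whose reliability you have checked.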